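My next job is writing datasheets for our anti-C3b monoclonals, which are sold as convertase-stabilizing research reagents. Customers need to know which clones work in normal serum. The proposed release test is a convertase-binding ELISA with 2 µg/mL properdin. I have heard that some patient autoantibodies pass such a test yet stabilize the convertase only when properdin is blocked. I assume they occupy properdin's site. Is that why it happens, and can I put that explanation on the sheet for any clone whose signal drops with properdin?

First I need to measure each clone's function in serum with and without properdin blockade, because that is what the customer will rely on. Among patient sera that work only under blockade, most remain ELISA-positive at 2 µg/mL properdin, which reduces their binding only partly.

I was too quick about the reason. Competition for the site would fit, but so would independent antibodies that are simply weak or present in small amounts. A falling signal cannot settle it, as independent antibodies also lose binding, only more gradually. I also have to find out whether our monoclonals behave like the autoantibodies at all.

1. I will add each clone to normal serum at its recommended working concentration. Patient reference sera will be mixed 1:1 with normal serum.
2. I will run the two-step rabbit erythrocyte hemolytic assay with and without Salp20 at 6.25 µg/mL of undiluted serum.
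3. I will read unblocked reactions at 30 and 40 minutes and blocked ones at 50 and 60, relative to matching pooled normal serum.
4. Each condition's cutoff will be the healthy donor mean plus three standard deviations, leaving out outliers because healthy donors can have stabilizing activity.
5. Activity in both conditions means independent, only with Salp20 means inhibited, and only without it means dependent. Purified immunoglobulin from inhibited sera is often weakly positive in normal serum, so I will try several doses before trusting a faint result from a purified clone.
6. As supporting data, I will run the ELISA at zero and 0.5–4 µg/mL properdin, subtract C3b-only wells, normalize to zero properdin, and fit a three-parameter logistic curve. I will compare the curves with those of functionally typed references.

The datasheets will give function in both conditions at stated antibody doses, list binding separately, and omit the claim about properdin's site. Any clone with only an ELISA result will be sold as "binds convertase, properdin subtype undetermined".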